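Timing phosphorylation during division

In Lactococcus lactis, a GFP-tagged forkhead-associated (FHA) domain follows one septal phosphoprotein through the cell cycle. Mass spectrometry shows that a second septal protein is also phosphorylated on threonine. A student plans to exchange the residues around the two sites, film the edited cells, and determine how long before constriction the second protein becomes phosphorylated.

The films can time the second protein only if it recruits the sensor. After a motif exchange, the first protein may still recruit while the second gains nothing, so the student could time the wrong event. The first may provide an additional binding surface, or simply most of the accessible phosphothreonine.

Before filming, confirm that both edited proteins are phosphorylated. Change each threonine separately to alanine, check cell shape, and see which change removes the signal.

If the first protein still dominates, model the domain against both complete phosphoproteins and find contacts unique to it outside the motif. Mutate these in the substrate, the sensor, and both. Reduced recruitment supports a contact only if phosphorylation and sensor level hold steady without aggregation. Also try FHA domains with different peptide preferences. If all follow the first protein, suspect phosphosite availability.

Screening domains or transferring the extra surface with the motif may help in cells lacking the first site, but both are unproven. Report timing only from signal that requires the kinase and the second protein's threonine.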